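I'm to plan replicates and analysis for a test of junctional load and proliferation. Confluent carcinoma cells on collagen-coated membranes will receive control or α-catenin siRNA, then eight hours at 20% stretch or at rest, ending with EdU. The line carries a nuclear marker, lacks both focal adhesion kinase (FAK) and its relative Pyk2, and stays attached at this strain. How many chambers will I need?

Peeling would be the first worry, but this line holds on. Stretch does load two kinds of adhesion, and rival signals can flatten a response however many replicates I run. FAK activated at even inconspicuous matrix contacts can probably obscure junctional inhibition that way. The evidence is divided, so in ordinary cells I'd check using an inhibitor throughout stretch.

That masking requires FAK, though, and these cells have none. Inhibitor groups would have nothing to block.

I'll use four chambers per experiment, one static and one stretched for each siRNA. Four independent experiments make sixteen chambers as a minimum. Within each experiment I'll calculate stretched-to-static EdU ratios, then compare their logs between the two siRNAs, paired by experiment.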